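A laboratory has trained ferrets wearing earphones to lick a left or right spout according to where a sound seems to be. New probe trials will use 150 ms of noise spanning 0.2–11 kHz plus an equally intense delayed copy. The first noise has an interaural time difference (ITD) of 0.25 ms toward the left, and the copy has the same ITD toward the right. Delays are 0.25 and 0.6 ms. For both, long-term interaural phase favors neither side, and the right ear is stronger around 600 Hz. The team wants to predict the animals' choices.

**Question 1. Should the two delays send the ferrets to the same spout?**

Probably not, although 600 Hz alone suggests so. For delay D and ITD magnitude T in seconds, compare the left gain, 2|cos(πf(D+T))|, with the right gain, 2|cos(πf(D−T))|, at every frequency f in the noise.

At 0.25 ms, the right gain is always 2 and the left never exceeds it. The level differences agree, so predict right, the lagging side. At 0.6 ms, the left ear has a notch near 590 Hz, the right has one near 1,430 Hz, and the advantage keeps changing ears. Such alternation appears to exert little net pull, so predict left, the leading side.

**Question 2. What could favor the lead when phase is neutral, and how is it calculated?**

Cochlear filtering produces deeply fluctuating envelopes. Momentary ITDs lean toward the lead as envelopes climb and toward the lag as they drop. Long-term averaging cancels these tendencies, whereas emphasizing climbs favors the lead throughout the overlap.

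Pass each ear's summed signal through gammatone filters covering 0.2–1.5 kHz. Obtain Hilbert envelopes and phases, and divide the interaural phase difference by 2πf to get momentary ITD. Standardize each envelope's derivative by its overlap mean and standard deviation, separately by band and ear, giving z. Weight each moment by the product of both ears' values of 1/(1+exp(−z)). Accumulate ITD histograms over the full stimulus, average over bands and about 100 tokens, and inspect shift and skew.

**Question 3. What needs checking?**

Confirm that the unweighted overlap histogram centers near zero and that weighting produces no shift with independent noises. Present independent-noise probes as well, and subtract those choices from identical-noise choices to estimate what the overlap contributes.

These expectations rest on limited human evidence at one ITD, and rise weighting is only a plausible mechanism. Pilot several delays to find whether and where ferrets reverse sides.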